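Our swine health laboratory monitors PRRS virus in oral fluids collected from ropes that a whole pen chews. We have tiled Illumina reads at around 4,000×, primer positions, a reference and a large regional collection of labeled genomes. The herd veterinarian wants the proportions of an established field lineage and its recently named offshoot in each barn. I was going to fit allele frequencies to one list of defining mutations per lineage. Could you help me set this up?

That fit could assign one lineage's share to the other and report minor lineages that are absent. Field viruses have mutations beyond their defining lists, sometimes shared with a neighbor, and the model can explain them only by changing the proportions. Deeper sequencing leaves this bias intact, and bootstrapping does not expose it.

Fit individual genomes, or haplotypes, instead. Build a lineage-labeled mutation-annotated tree from your whole collection, including recent samples and inferred ancestors. Supply it to WEPP with your reads, primers and reference. WEPP selects candidates by placing reads on the tree, then finds the proportions that minimize depth-weighted absolute errors in allele frequency. Once it has finished refining the candidates, add their proportions into nonoverlapping lineage groups. Combine the two lineages wherever indistinguishable haplotypes straddle them.

Do not assume that performance in wastewater carries over to oral fluids, especially if your tree misses local diversity. Simulate known mixtures of real field genomes, leaving some out of the tree, and check that you recover the split before advising the veterinarian.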